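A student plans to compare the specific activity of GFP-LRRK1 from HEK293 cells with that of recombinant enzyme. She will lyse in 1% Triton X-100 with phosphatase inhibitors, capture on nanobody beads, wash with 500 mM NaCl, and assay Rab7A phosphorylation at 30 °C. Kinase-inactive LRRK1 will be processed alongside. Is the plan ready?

A contaminating kinase is the usual worry, but the inactive control will reveal that background. More troubling is that only one of the two enzymes passes through her extraction. Isolation can reduce a protein's function without reducing its amount, and dividing by amount then makes the damage look like an intrinsic property.

Here the cellular enzyme alone meets the lysis detergent, and she would wrongly conclude that cells hold LRRK1 in a much less active state.

LRRK1 immunoprecipitated from 1% Triton has low activity despite normal recovery, possibly because an active multimer is disrupted. She should substitute 0.3% (w/v) CHAPS, or 1% digitonin, and wash without Triton. Either gives similar recovery, with activity nearer the recombinant value. The size of the loss is not well established, so she should first compare matched Triton and CHAPS lysates against her recombinant standard. Because the milder detergents extract about half as much Rab7A, she can retain Triton for blots of cellular phospho-Rab7A, while changing it for this assay.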